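**Timing MG132 to arrest live cells in anaphase**

When you move a precisely timed drug treatment to different cells, such as proteasome inhibition to hold anaphase for live imaging, the timing may not transfer. In Drosophila S2 cells at 25°C, 20 µM MG132 added at anaphase onset does not stop mitotic exit, so you could wrongly conclude that exit needs no further proteolysis. When S2 cells are dosed in metaphase, those entering anaphase 30–60 minutes later arrest there for hours, while others arrest in metaphase.

Addition at onset probably fails because inhibition takes too long to build up. One possible explanation is slow uptake. Another is that this dose is weak under these conditions and becomes sufficient only after long exposure.

Whichever is right, check the timing in a pilot. Dose marked metaphase cells alongside a vehicle dish, and plot each cell's outcome against the time from dosing to anaphase onset. Anaphase-arrested cells keep their chromatids separated and condensed long after controls have exited, but often revert to a metaphase-like state, so score whole movies. Anaphase arrest in cells dosed right at onset means that onset dosing will do. Normal exits followed by later anaphase arrests confirm a lag and give you the window. If you get only metaphase arrests, try dosing individual cells at onset. No arrest of any kind suggests inactive drug or too low a dose.

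For S2 cells, the first thing to try is early dosing together with cell selection, copying the whole procedure before varying its parts. Mark many metaphase cells in drug-free medium for multipoint imaging at 25°C. Add MG132 to 20 µM after the first acquisition round (5 minutes), and keep the cells that enter anaphase 30–60 minutes after addition. Expect to lose cells to metaphase arrest. Don't assume that this window carries over to other doses, inhibitors or fly cells.

Onset dosing is still right in human U2OS and hTERT-RPE1 cells at 37°C. Add 20 µM MG132 at onset or 1–2 minutes before to get hours of arrest. Adding it 1–2 minutes after onset leaves anaphase duration unchanged. Cell type is a possible reason for the contrast with S2 cells, but not an established one, since temperature, medium and dish coating also differ. Running the lines side by side under matched conditions will settle that.

Dose at onset in these two human lines, and start with an early-dosed cohort in S2 cells. For any other cells or conditions, let a pilot set the lead time before you trust a negative result.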